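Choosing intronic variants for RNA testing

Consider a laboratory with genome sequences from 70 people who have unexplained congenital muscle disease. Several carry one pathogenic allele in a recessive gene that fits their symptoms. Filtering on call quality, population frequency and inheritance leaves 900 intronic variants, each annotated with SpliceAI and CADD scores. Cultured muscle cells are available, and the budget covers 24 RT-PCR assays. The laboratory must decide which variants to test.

Taking the 24 highest scores would tend to miss damage to branchpoints, the sites where introns form their lariats. Such variants can receive modest or zero SpliceAI scores, so relaxing the threshold cannot retrieve them all. They need their own selection route, run beside general prediction with no SpliceAI requirement.

1. Annotate all 900 variants with BPHunter, or intersect them with branchpoints mapped 3–100 nucleotides upstream of acceptors. Include predicted sites, because experimental maps alone may lose about half the relevant variants. Where no map exists, a consensus search 15–40 nucleotides upstream is an unvalidated fallback.

2. Retain substitutions and deletions touching the branchpoint or the two bases upstream, in the transcript's orientation. Examine each deletion's entire span. With BPHunter, require at least 3 out of 10.

3. Put whole-motif deletions and changes at the branchpoint or its −2 position first. Favor an intron's sole branchpoint, then the two nearest the acceptor in introns with at most three. Prefer full or relaxed consensus matches, several supporting sources and little population variation. Demote pyrimidine swaps at −2 slightly. Count conservation only as a bonus, since working branchpoints may be poorly conserved.

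4. Separately list variants creating an acceptor dinucleotide between the branchpoint and natural acceptor, even when the new site looks weak. Overlap alone misses these.

5. Reserve assays for both classes according to segregation and phenotype fit. Never re-sort the combined list by SpliceAI, which would bury them again.

Confirm that the pipeline retrieves published variants of both classes, remembering that examples used to develop a score flatter its sensitivity. Design assays for exon skipping and for retention extending hundreds of nucleotides or across the intron. Expect many negatives, and do not equate missplicing with pathogenicity.

The advantage over permissive cutoffs or newer predictors is unmeasured. Insertions are handled poorly, and distal or newly created branchpoints are not covered. General predictors remain necessary for pseudoexons and other defects.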